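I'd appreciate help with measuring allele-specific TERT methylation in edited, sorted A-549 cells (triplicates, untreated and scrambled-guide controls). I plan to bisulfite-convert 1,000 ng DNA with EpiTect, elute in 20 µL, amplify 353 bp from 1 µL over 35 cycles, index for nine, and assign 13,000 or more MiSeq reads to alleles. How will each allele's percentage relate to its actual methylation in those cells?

A TERT molecule keeps its methylation through harvesting and sorting, since those hours are too short for appreciable turnover. In hot bisulfite, its pattern becomes sequence, but its backbone may break. Could a few survivors dominate your reads? Your microlitre represents up to 50 ng, roughly 15,000 copies. Even if only 2–10% remain amplifiable across 353 bp, about 300–1,500 start the PCR. Serious clonal distortion would need that to fall to a few dozen.

During PCR, a formerly methylated molecule is richer in GC and may copy less readily. This can shift intermediate percentages, but both alleles share primers, and it is unlikely to erase a substantial editing difference. A known methylation mixture would measure any offset.

Finally, the molecule must still reveal its allele. A C/T difference on the amplified strand would be obscured by conversion, so assign reads using a variant that remains distinguishable.

Each allele's percentage should then approximate its actual mean methylation across those CpGs in the sorted cells at harvest. Expect sampling error of roughly a few percentage points, set by the surviving molecules rather than the 13,000 reads, and a background of around 1% or less from incomplete conversion.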